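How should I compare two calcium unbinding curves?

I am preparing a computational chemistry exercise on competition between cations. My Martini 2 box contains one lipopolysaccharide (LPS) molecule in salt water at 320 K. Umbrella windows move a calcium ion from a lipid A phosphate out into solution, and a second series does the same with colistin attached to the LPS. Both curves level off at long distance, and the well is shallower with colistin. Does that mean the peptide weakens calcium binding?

A rushed answer about Martini 2 LPS can mistake a change of physical state for a change in ion binding. That happens in membranes, where depleting a patch of calcium can freeze the crowded sugars along with the ions and water between them. With colistin present, less depletion is needed, which may even flip the apparent effect. Membrane windows therefore call for time-averaged density maps and phosphate fluctuations before any comparison.

Your box holds one LPS molecule surrounded by bulk solution. It has no neighbors with which to form a rigid headgroup layer, so that problem does not apply. Treat this as a routine ion dissociation calculation.

1. Verify that both series pull from the same phosphate under the same salt conditions, and that colistin stays attached throughout. Otherwise you are comparing different reactions.

2. Remove the equilibration period, then make sure each distance histogram shares a good part of its range with the next.

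3. Unbias the windows using WHAM. If your coordinate is a three-dimensional distance r, add 2RT ln r to the raw profile, unless your software has already done so. This removes the contribution from the growing volume of each spherical shell.

4. Set the corrected long-distance plateau to zero in both curves, giving them a common reference.

5. Recalculate from early and late portions of the data to test convergence. Get error bars from independent starts, preferably with different peptide poses.

6. Compare the wells by integrating I = ∫r² exp[−W(r)/RT] dr over the same bound region, where W is the corrected profile. Then ΔΔG = −RT ln(I with colistin / I without colistin).

A positive ΔΔG beyond the error means that colistin weakens calcium binding at that site, just as you thought. Tell your students that the number describes an isolated molecule in a model with simplified ions.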